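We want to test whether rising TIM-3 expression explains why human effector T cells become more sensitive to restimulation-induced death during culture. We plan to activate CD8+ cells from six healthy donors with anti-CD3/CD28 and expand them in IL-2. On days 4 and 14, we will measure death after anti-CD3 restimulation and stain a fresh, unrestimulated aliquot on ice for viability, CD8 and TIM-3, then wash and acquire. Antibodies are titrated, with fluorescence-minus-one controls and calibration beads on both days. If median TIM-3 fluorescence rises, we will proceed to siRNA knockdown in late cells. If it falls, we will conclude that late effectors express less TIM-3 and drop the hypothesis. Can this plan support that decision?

Your decision depends on the stain reflecting how much TIM-3 the cells contain. Titration, fluorescence-minus-one controls and beads cover reagent limitation, gating and instrument drift, while sampling the same donors twice handles baseline differences between people. Using unrestimulated cells on ice also limits shedding and internalization during staining.

However, ice only preserves the distribution that developed in culture. TIM-3 is made in the endoplasmic reticulum and must travel to the surface. It can be retained along the way, taken back into vesicles after arrival, or cleaved by ADAM proteases. Your antibody cannot enter live cells, so it sees only the portion currently exposed.

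That would matter little if the exposed fraction were constant, but day 4 cells are recently activated blasts, whereas day 14 cells have spent ten more days in IL-2 and may traffic the protein differently. Surface staining could therefore fall while total TIM-3 holds steady or rises. Late cells are also likely to be smaller, which can lower fluorescence without lowering surface density.

Could a hidden pool matter for death? Vesicular TIM-3 still has its signaling tail facing the cytoplasm, and it could also reach the surface upon restimulation, which your unrestimulated aliquot would miss. Neither is established in your cells, but both would allow your hypothesis to be true despite a falling signal. A rise would justify the knockdown, whereas a fall would show only that less TIM-3 is detectable at the surface.

The plan therefore cannot support dropping the hypothesis as written. On both days, add a fixed, permeabilized aliquot stained for total TIM-3, using a clone validated for fixation and a matched background control. Proceed to knockdown if surface TIM-3 rises or late cells retain a substantial internal pool, and drop the rising-expression explanation only if surface and total TIM-3 both fall.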